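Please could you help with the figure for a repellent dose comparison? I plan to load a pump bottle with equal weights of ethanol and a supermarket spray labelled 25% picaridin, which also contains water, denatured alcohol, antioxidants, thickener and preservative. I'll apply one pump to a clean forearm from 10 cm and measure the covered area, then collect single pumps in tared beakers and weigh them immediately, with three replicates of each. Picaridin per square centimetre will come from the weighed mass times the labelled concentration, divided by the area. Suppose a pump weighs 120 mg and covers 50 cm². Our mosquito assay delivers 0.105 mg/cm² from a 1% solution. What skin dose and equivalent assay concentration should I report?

I'll start with what is in the weighed pump. Equal weights of ethanol and a 25% product give 12.5% picaridin, taking the label as weight per weight. A 120 mg pump therefore holds 60 mg of product and 15 mg of picaridin. Multiplying the whole mass by the labelled concentration would give 30 mg, counting the added ethanol as repellent product.

Could the label itself be wrong enough to matter? A rough allowance of 5 to 10% relative error moves those 15 mg by at most 1.5 mg. That is minor beside the twofold dilution, so I'd simply call the dose nominal.

I also wonder about losses. Ethanol might evaporate from the beaker at very roughly a few milligrams per minute, so immediate weighing should cost only a few percent of 120 mg. Picaridin barely evaporates in that time. Some mist will miss the arm, but a 50 cm² patch is about 8 cm across, comparable to a forearm's width, so I'd expect most to land.

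I'd report a nominal applied dose of 120 mg × 0.5 × 0.25 ÷ 50 cm², which is 0.30 mg/cm². Dividing by 0.105 mg/cm² for each 1% gives an equivalent assay concentration of about 2.9%, matched by mass per area. The calculation as planned would give 0.60 mg/cm² and 5.7%, both twice what you applied, so include the dilution factor and state in the legend that the spray was diluted 1:1 by weight.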